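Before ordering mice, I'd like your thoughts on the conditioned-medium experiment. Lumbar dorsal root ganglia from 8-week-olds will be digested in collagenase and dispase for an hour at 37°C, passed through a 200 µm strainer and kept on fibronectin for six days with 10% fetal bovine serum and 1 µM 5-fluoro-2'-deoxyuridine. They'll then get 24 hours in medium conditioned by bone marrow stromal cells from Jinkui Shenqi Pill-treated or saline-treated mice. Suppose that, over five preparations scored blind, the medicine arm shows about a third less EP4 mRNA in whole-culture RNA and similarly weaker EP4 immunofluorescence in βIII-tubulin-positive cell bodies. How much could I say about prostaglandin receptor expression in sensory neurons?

My first thought is what else will be in the dish. Satellite glia, Schwann cells and fibroblasts will pass through that strainer, and serum encourages them to divide. The fluorodeoxyuridine will restrain them without removing them all, so they could supply a good share of the RNA. With qPCR alone, a one-third fall might reflect less glial EP4, or simply a different mix of cells.

But would that explain your staining? You're scoring EP4 within βIII-tubulin-positive cell bodies, and sensory neuron somata are large and easy to distinguish from the flat or spindle-shaped cells around them. Changing the number of glia wouldn't dilute that measurement as it would pooled RNA. Any glia still attached form a thin rim, which is unlikely to account for a third of the signal across a soma. Both arms also share the same six days of culture before treatment. With blind scoring and agreement between the two readouts, I don't think glial carryover changes the interpretation.

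So go ahead and order the mice. If the effect is consistent across the five preparations, you can say that medium conditioned by stromal cells from medicine-treated mice lowers EP4 immunoreactivity in cultured sensory neuron cell bodies by about a third relative to the saline arm, with a matching fall in whole-culture mRNA. That is good evidence of reduced neuronal EP4 expression.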